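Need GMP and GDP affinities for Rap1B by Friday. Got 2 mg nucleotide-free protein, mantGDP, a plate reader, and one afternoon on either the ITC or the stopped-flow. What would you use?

Take the stopped-flow, since GDP binds too tightly for direct ITC and weak GMP binding would eat your protein. Keep temperature and buffer constant, with 5 mM MgCl2.

1. Mix 0.1 µM protein with 1 to 5 µM mantGDP (final concentrations) for the probe's on-rate.
2. Compete 1 µM mantGDP against 0.5 to 5 µM GDP for GDP's on-rate.
3. Repeat with 10 µM to 1 mM GMP. The concentration halving the observed rate approximates its Kd. Falling amplitudes suggest GDP contamination.
4. In a sealed plate, follow 1 µM GDP-loaded protein exchanging with 10 and 20 µM mantGDP overnight. Matching rates give GDP's off-rate, and dividing by its on-rate gives Kd.

If exchange doesn't plateau, accelerate it with EDTA, then restore magnesium to read the endpoint.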